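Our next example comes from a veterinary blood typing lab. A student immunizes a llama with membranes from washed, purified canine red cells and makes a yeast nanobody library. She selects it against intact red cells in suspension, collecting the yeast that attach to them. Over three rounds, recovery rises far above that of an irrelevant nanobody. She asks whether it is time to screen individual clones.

Yes, it is. When would we distrust that rise? We would worry if the membranes came from solid tissue, bringing extracellular matrix along, and the selection used adherent cells that deposit matrix of their own. Then we would subtract on that matrix every round.

But look at her material. Washed red cells make no such matrix, and she selected them in suspension. Her enrichment can therefore be read in the usual way, as evidence of cell binding. She should pick colonies, identify the unique clones, and test the soluble nanobodies against red cells from typed dogs.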